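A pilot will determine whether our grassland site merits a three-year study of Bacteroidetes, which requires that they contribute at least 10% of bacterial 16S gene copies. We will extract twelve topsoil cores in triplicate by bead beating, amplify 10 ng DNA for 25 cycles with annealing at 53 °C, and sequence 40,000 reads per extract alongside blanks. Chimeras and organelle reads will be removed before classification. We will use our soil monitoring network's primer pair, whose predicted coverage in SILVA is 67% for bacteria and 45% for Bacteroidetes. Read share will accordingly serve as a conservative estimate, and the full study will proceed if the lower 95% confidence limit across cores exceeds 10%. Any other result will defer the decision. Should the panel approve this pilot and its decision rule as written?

Your rule depends on read share being an underestimate, so that is the claim I would test. Taking the SILVA figures literally, Bacteroidetes would appear at 45/67, or about two thirds, of their true share. That is conservative, and since a low result only defers the decision, undercounting would do limited harm.

However, those percentages count database sequences, while your reads depend on which organisms are abundant at this site. SILVA's Bacteroidetes include many gut and marine lineages, whereas grassland soil is typically dominated by a few families, such as Chitinophagaceae. Primer mismatches tend to follow lineages, so local coverage could be very low or nearly complete. Meanwhile, missing about a third of other bacteria shrinks the denominator.

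The bias reverses as soon as local Bacteroidetes are recovered better than the other bacteria. If, for illustration, their coverage were 90% against 67% for the rest, a true 8.5% would read as about 11.1%. If the rest were covered at 55%, a true 7% would read as 11%. Nothing you have given excludes either case, and true shares of that size are ordinary in soil. Inflation is only a risk, but it means read share is not an established lower bound.

Would the confidence limit protect you? At 40,000 reads, counting error near 10% is only 0.15 percentage points, and twelve cores reasonably address spatial variation. Yet every extract shares the primer bias, so replication just narrows the interval around the biased value. Annealing at 53 °C may tolerate some mismatches, with no guarantee about which group benefits. Blanks and chimera and organelle removal address other errors adequately.

I am confident the panel should not approve the rule as written. Keep the sampling and sequencing, but require that a passing result be confirmed by the Bacteroidetes share of 16S fragments in PCR-free shotgun sequencing of the same DNA before committing three years.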